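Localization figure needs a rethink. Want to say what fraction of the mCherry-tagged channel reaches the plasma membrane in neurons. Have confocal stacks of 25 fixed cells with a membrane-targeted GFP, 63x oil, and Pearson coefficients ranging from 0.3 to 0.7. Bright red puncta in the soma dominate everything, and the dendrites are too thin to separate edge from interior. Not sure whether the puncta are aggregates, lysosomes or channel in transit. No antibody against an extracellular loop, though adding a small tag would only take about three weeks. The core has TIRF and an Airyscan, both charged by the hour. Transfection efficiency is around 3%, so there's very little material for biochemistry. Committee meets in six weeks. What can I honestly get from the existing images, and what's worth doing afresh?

I can't get a surface fraction from these images, since Pearson measures correlation and confocal can't resolve the membrane. I can report the share of somatic signal in puncta, if unsaturated.

1. I'll start an extracellular HaloTag construct now and check channel function. Saturating live cells with impermeant dye, then adding a permeant second colour, separates the pools. A fraction needs the two dyes' brightness calibrated. If Halo disrupts trafficking, a parallel HA version gives relative surface expression.
2. Meanwhile, I'll stain for LAMP1 and ER and Golgi markers. Lysosomes are my bet, because mCherry survives there and exaggerates the internal pool.
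3. In weeks four and five, I'll image about 30 neurons across three cultures by confocal.

I'll skip TIRF and Airyscan, since neither gives a whole-cell fraction.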